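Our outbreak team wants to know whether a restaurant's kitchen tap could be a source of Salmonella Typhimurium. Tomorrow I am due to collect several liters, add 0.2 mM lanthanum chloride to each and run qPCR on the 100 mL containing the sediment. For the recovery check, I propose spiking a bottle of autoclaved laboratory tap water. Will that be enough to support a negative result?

No, because that bottle can work well while the kitchen samples undergo no enrichment at all. Without autoclaving, lanthanum alone can leave 90% of the cells in the 90% of the water you discard.

Collect four extra liters from the kitchen, keep them non-autoclaved and seed each in the lab with about 10⁶ CFU of Salmonella. Add 20 mM sodium bicarbonate to two, followed by 0.2 mM LaCl₃ to all. Mix for 20 minutes and wait an hour. Withdraw 900 mL from the top, homogenize the last 100 mL and measure both by qPCR. Weight each concentration by its volume to get the floc's fraction of the total.

Even with bicarbonate, expect only a quarter to a half of Salmonella there. Sparse, naturally present cells could behave differently, so a negative cannot clear the tap by itself.

Use bicarbonate if it distinctly improves a result near 10%, and drop it if lanthanum alone passes 60%. If neither is sensitive enough for the investigation, move to another way of concentrating the water.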